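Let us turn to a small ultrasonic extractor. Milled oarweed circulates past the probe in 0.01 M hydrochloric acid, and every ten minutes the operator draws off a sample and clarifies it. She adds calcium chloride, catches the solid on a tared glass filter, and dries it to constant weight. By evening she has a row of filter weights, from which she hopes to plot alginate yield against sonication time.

A seaweed chemist would notice the dilute acid, which frees fucoidan but little alginate. Calcium is unselective, so those filters may hold more fucose than mannuronic acid, inflating yield severalfold, perhaps tenfold or more. That range rests on little evidence, so test it. Hydrolyse the solids beside a known alginate and measure their sugars chromatographically. Alginate mass is solid mass times the summed, recovery-corrected mannuronic and guluronic acid fractions, times 0.907. Analyse an ethanol precipitate of each filtrate too, because alginate can slip through. Let the sugars decide what you call each solid.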